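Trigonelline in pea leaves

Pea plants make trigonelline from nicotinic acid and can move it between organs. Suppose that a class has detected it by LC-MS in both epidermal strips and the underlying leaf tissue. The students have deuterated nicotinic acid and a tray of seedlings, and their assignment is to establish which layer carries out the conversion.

Supply the tracer through the petiole of an entire detached leaf, and strip the epidermis only when sampling, freezing both fractions at once. Strips floated on tracer can give false negatives: lupin epidermis loses almost its whole alkaloid store within hours. Pea may differ, so compare unlabeled trigonelline in fresh and floated strips.

Sample repeatedly over one day. The likely source leads early in both the amount and the percentage of labeled trigonelline, without holding more tracer. Since fast transport could imitate this pattern, confirm it by locating the biosynthetic enzyme's expression.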